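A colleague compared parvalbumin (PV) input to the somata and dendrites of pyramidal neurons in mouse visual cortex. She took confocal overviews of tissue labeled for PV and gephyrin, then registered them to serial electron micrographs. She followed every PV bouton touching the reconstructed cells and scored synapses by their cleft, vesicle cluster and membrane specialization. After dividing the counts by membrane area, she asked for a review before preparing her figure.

The comparison can proceed as planned. The thing to establish in this kind of work is what admitted a synapse to the count. If a gephyrin punctum is required, somata lose a larger share of their PV synapses than dendrites do, and the ratio comes out too low. Here, every contacting PV bouton was examined and the decision rested on ultrastructure. A synapse with no gephyrin fluorescence was just as eligible as a brightly labeled one. There is consequently no reason to add a receptor stain or adjust the counts for gephyrin coverage.

Only the normal checks on a serial reconstruction remain. She should verify that the registration assigns PV labeling to the correct profiles, that a junction spanning several sections is counted once, and that synapses at the volume's edges are treated consistently. A second reader should inspect ambiguous, obliquely cut junctions.

She can then plot somatic and dendritic densities as paired values for each neuron, indicate the animal each came from, and interpret the difference directly for the regions reconstructed.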